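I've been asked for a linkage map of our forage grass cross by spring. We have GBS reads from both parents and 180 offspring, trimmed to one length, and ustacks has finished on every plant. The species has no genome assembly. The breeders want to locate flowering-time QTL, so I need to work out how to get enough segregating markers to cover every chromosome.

A rushed map could have needless gaps, along with heterozygotes scored as homozygotes. Merging with cstacks can discard most shared tags without warning, particularly well-covered ones, and alleles left as separate references split their reads, hiding the very SNPs I need.

So I'll build the reference first. I'll extract every plant's consensus sequences, give each a unique name containing the plant ID, and pool them in a FASTQ with uniform high qualities. That goes through ustacks again with `-m 1`, since each record is already a locus, and `-M 2 -N 4` for this outbreeder. I'll keep clusters representing at least half the plants.

Next comes all-against-all blastn, retaining one tag per group at 98% identity or higher. I mustn't skip this, because it could roughly double my SNPs. Only then will I align with Bowtie 2 and call with GATK, requiring about eight reads per genotype.

Support for this route is limited, so before mapping I'll also run cstacks and confirm that I've recovered nearly all its shared tags.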